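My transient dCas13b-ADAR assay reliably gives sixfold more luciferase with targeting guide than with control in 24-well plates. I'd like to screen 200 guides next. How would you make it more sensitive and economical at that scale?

I'd move to 96-well plates with a reporter carrying a normalising luciferase upstream of the stop and NanoLuc downstream. Sixfold is already enough to screen, and normalisation will help resolve smaller differences.

Reverse transfect about 20,000 cells per well from a master mix, starting near 25 ng editor, 60 ng guide and 10 ng reporter, and read at 48 hours. First titrate the editor downwards on one plate, since lower background often widens the window. Hyperactive ADAR can edit the reporter without a guide, so if no-guide wells stay far above reporter alone, try a less active variant. Test half volumes of detection reagent too.

Clone guides by arrayed Golden Gate, or skip minipreps with U6 PCR cassettes if your current guide works that way. Duplicates fit on about eight plates, with buffer-filled edges and positive and non-targeting controls on each.

Confirm the best ten by sequencing, ideally of the endogenous transcript.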